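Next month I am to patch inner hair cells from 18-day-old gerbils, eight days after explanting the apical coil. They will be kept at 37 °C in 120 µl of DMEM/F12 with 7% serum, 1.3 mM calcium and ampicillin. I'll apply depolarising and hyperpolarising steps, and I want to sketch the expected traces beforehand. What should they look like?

My first sketch would be an adult cell, only eight days older. But that supposes development runs one way. A state held in place by ongoing input can reverse when the input is withdrawn, however healthy the cell remains.

What holds these cells mature is the depolarising current through their resting transducer channels, and 1.3 mM calcium closes most of those. If I expected adult traces, I would blame the missing fast current on bad dissection, and perhaps subtract a real inward current as leak.

So I expect recordable cells that have regressed. BK should have disappeared around day 5, leaving a large, slow delayed rectifier on depolarisation. Hyperpolarising from −64 mV should activate the immature rectifier I_K1, at very roughly 100 pA, so I won't fit leak at very negative voltages.

To get something nearer my first sketch, I'll keep a second set at 40 µM free calcium, close to endolymph, using about 2.2 mM HEDTA and checking the level. With more resting transducer current, these should retain more BK, which I'll measure against acute cells.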